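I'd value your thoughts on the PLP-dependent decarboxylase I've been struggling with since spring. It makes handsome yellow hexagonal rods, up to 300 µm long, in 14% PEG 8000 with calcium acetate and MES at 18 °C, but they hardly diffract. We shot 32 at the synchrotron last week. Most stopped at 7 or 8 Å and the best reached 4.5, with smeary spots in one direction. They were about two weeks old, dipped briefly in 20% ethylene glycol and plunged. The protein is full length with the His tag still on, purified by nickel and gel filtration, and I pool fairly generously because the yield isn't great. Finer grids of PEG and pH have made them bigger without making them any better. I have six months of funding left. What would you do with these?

I would first shoot a few at room temperature, in a capillary sleeve or in the plate, without cryoprotectant. All 32 had the same dip and plunge, so you don't yet know whether the crystals grow badly or are damaged afterwards. Include some only a few days old. Start recloning now too, since six months allows only a few rounds.

1. If they diffract well at room temperature, fix the cryoprotection. Add ethylene glycol, glycerol or PEG 400 in 5% steps to 20 to 25%, in mother liquor with slightly more PEG 8000, or grow them with cryoprotectant present. Smaller rods cool more evenly. You could also merge room temperature data from several crystals.

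2. If they are equally poor, which I think is somewhat likelier, the packing is loose. Try dehydration on the crystals you have, raising PEG 8000 in steps to 25 to 30% over hours to days, and testing along the way.

3. Make the protein more uniform. Cleave the tag, add an ion exchange step and keep only the centre of the sizing peak, growing more culture to compensate. Include 50 to 100 µM PLP and limit light exposure, because yellow crystals can still be only partly loaded.

4. Lock the conformation with a substrate analogue or inhibitor at a few millimolar, since these enzymes often have a mobile active site loop.

5. Look for another crystal form. Make two or three constructs with the disordered ends trimmed, guided by AlphaFold, and rescreen broadly using crushed rods as seeds. In situ proteolysis with about 1:1000 chymotrypsin by weight is a quick shortcut.

I would stop the PEG and pH grids and judge everything by diffraction. If nothing beats about 3.5 Å by month three, switch to a homologue or to cryo-EM, which is realistic if the oligomer is above roughly 100 kDa.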